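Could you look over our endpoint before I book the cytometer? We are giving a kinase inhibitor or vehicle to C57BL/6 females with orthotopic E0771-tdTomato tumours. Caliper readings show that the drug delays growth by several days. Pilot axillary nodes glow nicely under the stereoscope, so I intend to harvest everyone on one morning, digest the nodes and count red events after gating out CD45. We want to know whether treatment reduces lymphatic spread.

Gating on red, CD45-negative events is a common choice, but it lets follicular dendritic cells (FDCs) through. In immunocompetent mice, these stromal cells accumulate tumour-derived tdTomato even in nodes with no metastasis. They may supply much of the glow in both arms, so an effective drug could look inactive. Digestion also destroys the architecture that identifies them, so book a microscope instead.

First, replace the single harvest morning with a target tumour size. Otherwise you cannot separate reduced spread from delayed growth. Note each tumour's weight and the time since implantation.

Second, fix the nodes and cut frozen sections from at least three well-spaced depths. Work through the whole node if you need to catch tiny deposits.

Third, combine native tdTomato and DAPI with CD21/35 for FDCs and IgD for follicle boundaries. Use neighbouring sections for CD169 and LYVE-1, which reveal sinus macrophages and lymphatics.

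Fourth, and above all, remove from the score any lacy fluorescence tracking a CD21/35-bright network. Discard dots within macrophages as well.

Fifth, have someone unaware of treatment count the whole, nucleated, marker-negative cells whose cytoplasm is filled with reporter. Expect them mainly in the subcapsular sinus, and take confocal stacks of any beside a follicle. Podoplanin is unsafe as an exclusion marker because metastases may express it even if the injected line does not.

Finally, classify each mouse using a threshold fixed in advance, and report percentage burden as 100 × summed confirmed tumour area / summed node area.

As a check, tabulate the excluded FDC area by arm and look again at positives that are purely follicular. A weakly metastatic labelled tumour makes a useful reference for protein transfer, which naive mice cannot provide. Support for this approach rests on a single mammary model, with no measured false-positive rate, so those checks are worth doing.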